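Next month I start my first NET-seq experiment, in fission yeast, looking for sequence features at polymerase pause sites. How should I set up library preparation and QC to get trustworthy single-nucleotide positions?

I'd follow the Churchman and Weissman yeast protocol with tagged Rpb3, adding a UMI linker and concentrating on artefacts at the RNA 3′ end, since these can look just like pause motifs. Grow three biological replicates, about a litre each at mid-log, filter rapidly, freeze immediately and cryogrind. Solubilise chromatin with DNase I, keep the immunoprecipitation cold, and check recovery by western blot.

Use a preadenylated linker with 6 to 10 random bases at its ligating end, truncated T4 RNA ligase 2 and about 20 to 25% PEG. Check on a gel that a control oligo ligates nearly completely. Ligate before fragmenting so that the linker marks the native end, and keep PCR to roughly 8 to 14 cycles. Spike in synthetic RNAs with defined ends to verify coordinates, plus a pool with randomised ends to measure bias. A library from fragmented, end-repaired RNA makes a good control, since your motif should be absent from it.

Sequence a shallow pilot, then aim for around 30 to 50 million reads per replicate. Extract UMIs, align with splice awareness and no soft clipping at the informative end, and deduplicate by position and UMI. In the standard design, the first base after the UMI marks the RNA 3′ end, on the opposite strand. Discard reads whose UMI matches the adjacent genome, which indicates mispriming. Mask rRNA, tRNA, snRNA and snoRNA genes, plus exon and intron 3′ ends, where splicing intermediates mimic pauses. Before masking, use those exon-end spikes as a free check that your coordinates are exact.

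Call pauses in well-covered genes against a local window of about 200 nt, require the same nucleotide in at least two replicates, and compare with unpaused positions in the same genes. Gene-level correlations alone say little about positional accuracy.

Finally, TFIIS cleavage of backtracked RNA moves 3′ ends upstream. If you need to know where polymerase first stalls, add a tfs1 deletion strain once the wild type is working.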